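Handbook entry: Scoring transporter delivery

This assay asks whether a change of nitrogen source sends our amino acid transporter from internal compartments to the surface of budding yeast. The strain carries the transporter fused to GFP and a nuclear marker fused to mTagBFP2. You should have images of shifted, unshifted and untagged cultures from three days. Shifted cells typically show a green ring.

Score the green rings as usual, using the existing strain.

1. Confirm which fusion produces the ring. Erratic false surface signal arises with mTagBFP2 fusions, but here that tag only identifies nuclei, so no tag swap is needed.
2. Set the green threshold using untagged cells, because autofluorescence should not count.
3. Calculate the fraction of ringed cells per condition and day, because each day is an independent replicate.
4. Report surface delivery if shifted cultures consistently score higher, because repetition ties the change to the nitrogen source.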